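Anyone assembling a bacterial genome would assume that enough coverage brings every gene into view. Yet at extreme GC content, assemblies founded on short reads can lack entire clusters, possibly through library bias or collapsed repeats. The way forward is to assemble long reads independently.

Likewise, someone cloning a plant's transcripts trusts the majority clone. But a minor transcript can win every time with a particular primer, probably because its leader sequence amplifies more readily. Picking more clones only confirms the wrong winner.

In both cases, extra effort samples material that is already skewed. Now try this one.

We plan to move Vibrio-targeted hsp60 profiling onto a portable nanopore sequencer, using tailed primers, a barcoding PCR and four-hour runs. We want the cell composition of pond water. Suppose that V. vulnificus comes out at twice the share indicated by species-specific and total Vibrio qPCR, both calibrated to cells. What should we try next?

You may want a longer run, but our amplicon pool, like that library or that plate of clones, has its proportions fixed before we read it. If it favours V. vulnificus, we would only overstate that species more precisely.

And we have grounds to suspect that it does. With the established assay, modest evidence says that V. vulnificus and V. cholerae can turn a tenth of the cells into almost a quarter of the reads. Their two hsp60 copies, one per chromosome, may help, as may primer affinity. Our tails and extra cycles could change even the direction.

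So next, count cells of the main pond species, mix them evenly and unevenly, and run everything from extraction to classification. If the suspicion holds, V. vulnificus should exceed its known share. Take each species' fold distortion from the even mixture, divide it out, renormalise, and require the uneven mixtures to come right before correcting any pond.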